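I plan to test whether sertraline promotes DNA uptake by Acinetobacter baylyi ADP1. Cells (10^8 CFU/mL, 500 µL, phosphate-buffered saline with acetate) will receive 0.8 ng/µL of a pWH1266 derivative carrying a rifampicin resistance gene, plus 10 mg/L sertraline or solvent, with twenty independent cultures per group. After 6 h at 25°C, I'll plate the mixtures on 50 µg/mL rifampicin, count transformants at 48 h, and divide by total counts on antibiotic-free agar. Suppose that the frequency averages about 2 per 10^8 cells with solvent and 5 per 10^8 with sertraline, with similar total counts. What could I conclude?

The absolute counts matter here. Each culture starts with 5 × 10^7 cells, so without much growth the stated frequencies represent roughly one colony with solvent and two or three with sertraline, even if everything is plated.

Rifampicin resistance also arises through single substitutions in the chromosomal rpoB gene, at a rough frequency of 10^-8 and often higher. Such mutants grow readily at 50 µg/mL. This background would be negligible against transformation at 10^-5, but here it could account for every colony in both groups. The difference could reflect mutants fluctuating between starting cultures, or sertraline affecting their formation or recovery. Twenty cultures improve precision but cannot identify the source of resistance. Merely tolerant survivors are less concerning because they should not form proper colonies under continuous selection.

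The result would therefore show, at most, about 2.5 times as many rifampicin-resistant colonies with sertraline, and would not establish increased DNA uptake. Both treatments need no-DNA controls, and colonies should be restreaked and checked for the plasmid by PCR or extraction. A better design would select a marker with negligible spontaneous background, such as the vector's tetracycline resistance if retained, and use more DNA or cells to obtain adequate numbers of verified transformants.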